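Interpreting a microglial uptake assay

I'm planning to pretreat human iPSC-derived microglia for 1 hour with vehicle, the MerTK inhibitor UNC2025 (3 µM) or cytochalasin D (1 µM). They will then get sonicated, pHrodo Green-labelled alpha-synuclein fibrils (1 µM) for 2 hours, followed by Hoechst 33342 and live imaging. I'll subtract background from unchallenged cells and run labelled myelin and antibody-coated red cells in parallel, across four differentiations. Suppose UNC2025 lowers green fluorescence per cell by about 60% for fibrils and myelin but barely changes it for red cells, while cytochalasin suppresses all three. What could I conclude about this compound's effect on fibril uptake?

pHrodo brightens in acid, so a dimmer cell could have taken up less cargo or acidified it less. However, a general loss of acidification large enough to remove 60% of the signal should also dim red cells carrying the same dye, and they barely change. Their preserved signal also argues against sick cells or a general failure of phagocytosis. Suppression by cytochalasin shows that the readout reflects actin-dependent internalisation, while the myelin result fits inhibition of a MerTK-type pathway.

You could conclude that 3 µM UNC2025 reduces fibril uptake by roughly 60% over two hours while sparing Fc receptor-mediated phagocytosis, consistent with a role for MerTK or a related kinase.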